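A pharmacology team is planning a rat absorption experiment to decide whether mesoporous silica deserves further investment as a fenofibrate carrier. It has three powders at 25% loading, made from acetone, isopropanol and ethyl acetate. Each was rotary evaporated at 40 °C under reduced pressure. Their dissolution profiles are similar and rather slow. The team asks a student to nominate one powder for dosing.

Question 1. Why is it too early to nominate any of them?

All three share cool evaporation, which can leave crystals and affect release more than the solvent does. The drug probably comes out of solution before it is adsorbed, whereas hot solvent holds it longer. Dosing these powders could undersell the carrier.

Question 2. What should the student prepare instead?

The student should stay at 25% and boil off ethyl acetate at 77 °C, with the evaporator open to atmospheric pressure and rotating near 50 rpm. A hotter bath under vacuum fails because the liquid still boils cool. When no liquid can be seen, 30 minutes below 10 mbar finishes the drying. Cutting the loading is a later option.

Question 3. What would justify dosing the new powder?

It should outperform the cool batch in a two-hour non-sink dissolution test and have acceptable residual solvent. Calorimetry and X-ray diffraction should show that it stays essentially amorphous in storage. The method has only narrow laboratory support, and faster release does not itself establish better absorption.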